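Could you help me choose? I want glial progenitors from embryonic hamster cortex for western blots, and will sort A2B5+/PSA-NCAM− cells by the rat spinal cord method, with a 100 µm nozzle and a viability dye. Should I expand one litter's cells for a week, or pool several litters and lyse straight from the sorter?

You are changing both species and tissue while keeping the same markers, which may now belong to additional cell types. In mouse colon, the usual marker rule for dendritic cells collects some macrophages as well. Your blots could similarly assign a neighbour's proteins to progenitors, and pooling wouldn't change that.

I would expand. In E15 rat dorsal telencephalon, over three-quarters of that fraction are postmitotic neurons, and tighter gates don't exclude them. Hamster may differ, so stain fresh cells for βIII-tubulin, and lyse directly only if it is absent. Otherwise, try seven days on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF and two passages. Rat neurons are lost through poor attachment and survival, but restain to see whether yours are.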